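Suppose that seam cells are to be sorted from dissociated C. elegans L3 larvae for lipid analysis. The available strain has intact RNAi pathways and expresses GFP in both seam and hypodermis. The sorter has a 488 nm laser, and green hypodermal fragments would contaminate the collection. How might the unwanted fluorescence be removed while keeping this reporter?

The task is to suppress a signal in one place and retain an identical signal next door. Methods capable of spreading tend to be dismissed for such work, but their actual range depends on the source and has to be measured. Here, assuming that hypodermal RNAi must also extinguish the seam would exaggerate the loss and exclude a simple solution.

By a mechanism still unknown, an intron-spaced GFP hairpin can darken the hypodermis and leave the seam visibly unchanged, without a transport mutation. Introduce one under dpy-7syn1, which lacks the native promoter's weak activity in dividing seam cells. Because other laboratories report spread with other drivers, inspect intact L3 carriers before dissociating any. Use exposures set for each tissue on non-carriers, and choose a line with dim hypodermis and undiminished seam.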